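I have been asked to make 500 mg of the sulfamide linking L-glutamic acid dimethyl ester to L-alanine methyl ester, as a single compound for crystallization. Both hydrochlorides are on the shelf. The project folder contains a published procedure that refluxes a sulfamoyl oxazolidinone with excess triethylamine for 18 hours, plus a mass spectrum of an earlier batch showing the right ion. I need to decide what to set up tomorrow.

That reflux could scramble both α-centres, published or not, and the ion would never tell me. I should expect that batch might show doubled carbon signals.

I'll keep heat and base apart. The glutamate salt gets 3.3 equivalents of sulfuryl chloride in acetonitrile at 60 °C for 24 hours, with a gas trap. After evaporation, ether extraction and concentration, I'll add 1.1 equivalents of alanine salt in dichloromethane, chill, and add about 2.1 of triethylamine. Coupling takes 30 minutes at room temperature. Since the mechanism is only suspected, I'll measure the crude diastereomer ratio too.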